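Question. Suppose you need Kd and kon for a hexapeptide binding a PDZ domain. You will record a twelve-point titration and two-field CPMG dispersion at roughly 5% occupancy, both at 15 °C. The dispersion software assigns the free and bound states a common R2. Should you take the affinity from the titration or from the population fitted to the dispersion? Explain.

Model answer. The second route imposes an equality without testing it. When an imposed feature is false, the adjustable parameters shift to cover for it, often leaving a convincing fit. Geneticists meet this when they fit one population expansion to DNA shaped by two: the model can pass its test while dating only the dominant event.

Here the omitted event is exchange among bound conformations, which can raise the bound R2 even for a hexapeptide. The fit is known to respond by lowering the bound population, pB. On limited evidence, Kd can come out about ten times too high, depressing kon, although |Δω| is correct.

Therefore use the titration, obtaining Kd from fast-exchanging peaks or full lineshapes. Look for binding-site peaks that remain weak near saturation, which suggest motion within the complex. Fix pB from that Kd and the sample concentrations, and let the two R2 values float separately. Then calculate kon = (1 − pB)kex/Kd.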